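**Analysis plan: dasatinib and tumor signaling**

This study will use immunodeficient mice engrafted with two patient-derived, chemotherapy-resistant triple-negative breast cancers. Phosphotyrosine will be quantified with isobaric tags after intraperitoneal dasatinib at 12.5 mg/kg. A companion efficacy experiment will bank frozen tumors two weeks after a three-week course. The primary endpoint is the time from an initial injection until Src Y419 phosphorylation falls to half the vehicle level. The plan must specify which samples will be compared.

The conventional first choice is a time course in newly dosed animals, sampled within hours, and this study will follow it. Banked tumors take priority when the aim is to identify lasting changes, because these models have reduced target phosphorylation one to three weeks after three weeks of dasatinib. Our endpoint is the speed of onset after one injection. The companion tumors contain no information on that, whatever keeps their phosphorylation low.

Previously untreated mice with similarly sized tumors will be randomized to drug or vehicle. Three tumors per arm and model will be flash-frozen at 15 minutes, 30 minutes, one hour and four hours, with exact collection times recorded. Treated samples and their time-matched controls will share a multiplex, and loading will be corrected using channel medians from the immunoprecipitation supernatant.

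For the Y419 peptide, we will compute log2(intensity / mean vehicle intensity) at each time within each model. We will report the sampling interval in which the mean first reaches −1, or state that it does not do so within four hours.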